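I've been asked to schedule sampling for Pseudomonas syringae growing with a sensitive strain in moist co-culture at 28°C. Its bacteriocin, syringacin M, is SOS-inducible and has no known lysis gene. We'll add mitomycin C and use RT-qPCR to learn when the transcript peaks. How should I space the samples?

We're inducing something with no obvious way out of the cell, and molecules kept from their workplace look feeble. Locust neurons show this when they stow calcium dyes in compartments where cytosolic calcium can't be sensed. Syringacin M probably stays inside induced producers, which would explain why suppression appears after drying and regrowth but can be missing after induction alone.

For that to mislead me, though, my answer would have to depend on protein reaching the competitor. I'm timing a transcript, extracted from the cells that make it. The protein could remain entirely trapped and I'd still have the right peak.

I'll use mitomycin C as planned, without drying, and sample three independent cultures alongside untreated controls at zero, half an hour, and then hourly through the day.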